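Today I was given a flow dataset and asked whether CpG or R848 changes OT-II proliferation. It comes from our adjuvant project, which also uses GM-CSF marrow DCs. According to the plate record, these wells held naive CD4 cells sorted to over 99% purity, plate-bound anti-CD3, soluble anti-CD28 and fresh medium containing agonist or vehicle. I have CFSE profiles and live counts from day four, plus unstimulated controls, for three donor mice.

Those two agonists make me check what else was in the wells. When they sit on live GM-CSF DCs, the DCs produce nitric oxide and PGE2, and T cell division reflects suppression as much as priming. I would then want L-NMMA crossed with indomethacin before interpreting a ranking.

This plate contained only sorted T cells, with antibodies providing the stimulus. There were no DCs and no DC-conditioned medium, so that source of suppression is missing. I can go ahead with the ordinary comparison against vehicle and have no reason to request inhibitor arms.

I'll gate live CD4 singlets, set generation zero from the unstimulated samples and calculate a division index for each well. After averaging technical replicates, I'll divide each agonist's value by the vehicle value from the same mouse and plot all three donors. Live counts go alongside, so that I don't confuse cell loss with slower division.

Whatever difference appears, I'll describe it as the agonist's effect on antibody-stimulated CD4 cells at the dose used. That answers the question I was asked.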